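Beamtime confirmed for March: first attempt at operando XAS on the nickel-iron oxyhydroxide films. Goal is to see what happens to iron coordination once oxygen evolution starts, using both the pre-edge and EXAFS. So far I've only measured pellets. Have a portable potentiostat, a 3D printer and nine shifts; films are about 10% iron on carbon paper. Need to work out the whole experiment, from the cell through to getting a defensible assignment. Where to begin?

Begin with the cell, and reproduce your normal electrochemistry in it before March.

1. Print it in polypropylene for fluorescence at 45°, with the carbon paper backing onto a thin polypropylene window. Use iron-free 0.1 M KOH, Hg/HgO, and flow to clear bubbles.
2. Ask the beamline for a multielement detector, manganese filter and advance test. Check blanks for iron.
3. Measure both edges dry, at open circuit, at roughly 1.2, 1.45 and 1.55 V versus RHE (resistance corrected), then back at 1.2.
4. Allow two shifts for setup, standards and damage checks, four for measurements, two for replicates and one spare.
5. Fit pre-edge and EXAFS against octahedral and tetrahedral standards and calculated alternatives, since oxidation, distortion and ligand loss can all raise pre-edge intensity.

Keep films thin, because inactive iron dilutes any change.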